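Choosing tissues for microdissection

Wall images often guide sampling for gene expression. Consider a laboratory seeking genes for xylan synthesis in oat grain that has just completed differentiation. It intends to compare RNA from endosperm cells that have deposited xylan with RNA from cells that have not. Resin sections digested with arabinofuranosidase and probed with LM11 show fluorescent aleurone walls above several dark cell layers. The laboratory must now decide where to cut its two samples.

The dark layers have been exposed only to an enzyme that removes arabinose. In oat of this age, the three or four layers below the aleurone contain xylan that becomes strongly labeled after alkali, probably because acetyl esters are cleaved. Using them as the negative sample would mean comparing two tissues that both contain xylan.

The guide map must be remade before dissection:

1. Soak resin sections in 2 M urea for 30 minutes and wash in PBS.
2. Test NaOH at room temperature, beginning with 0.1 M for 30–60 minutes. Adopt the gentlest conditions at which signal stops rising and tissue remains attached.
3. Wash out the alkali completely, block and probe with LM11.
4. Compare each region with adjacent enzyme-treated and buffer-treated sections under identical illumination and exposure.
5. Confirm that xylanase abolishes the newly exposed signal.

The expected pattern rests on qualitative observation, so this comparison is needed in the laboratory's own material. If both tissues label, the proposed contrast must be abandoned. Ranking them by brightness cannot rescue it, since fluorescence does not measure xylan content.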